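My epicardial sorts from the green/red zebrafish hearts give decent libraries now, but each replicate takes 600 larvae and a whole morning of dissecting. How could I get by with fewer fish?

I'd first cut the cells per library. Smart-seq2 or a similar low-input kit usually works well with 200 to 500 cells sorted straight into lysis buffer. Split one normal sort into 200, 500 and 1,000 cells, compare genes detected, and scale down accordingly, keeping at least three replicates.

Then check recovery. If red marks myocardium, a red-negative gate may discard epicardial cells carrying cardiomyocyte fragments. With myl7:mCherry-CAAX at 96 hpf, some ventricular epicardial cells are dimly red even before dissociation. Inspect double positives in intact hearts and on a slide. If they're single epicardial cells, include them in every replicate, and if muscle is attached, adjust the digest. BSA-coated tips, low-bind tubes and fewer washes also help.

To shorten the morning, try releasing hearts in bulk through a needle and collecting them on mesh, though you'll lose some. Avoid sorting whole larvae, since epicardial reporters also label other tissues.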